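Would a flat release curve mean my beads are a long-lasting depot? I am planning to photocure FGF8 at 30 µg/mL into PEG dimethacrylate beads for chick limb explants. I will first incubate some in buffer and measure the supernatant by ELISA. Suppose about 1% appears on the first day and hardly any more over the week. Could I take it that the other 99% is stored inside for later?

No. Subtraction tells you what went undetected, which could include damaged, permanently retained or mishandled protein.

Similarly dilute IL-4 and TGF-β1 show below 2% release into PBS after curing in 4 kDa PEG diacrylate with Irgacure 2959, probably in part from radical attack. That happens even though concentrated lysozyme escapes fully from the 575 Da polymer. Your protein and beads differ, so check whether they share the problem.

Make a trial batch at 30 µg/mL and test its supernatant on FGF-responsive cells as well as by ELISA. Check recovery of dilute FGF8 carried through your buffer, plastics and storage. Then assay FGF8 solution with neither light nor initiator, each separately, and both together. Loss requiring both implicates the cure, while four normal readings still allow tethering or entrapment.

If the evidence points to cure or bead, first try thoroughly washed, sterilised blank beads soaked in FGF8 for a day. Compare them with cured-in beads in one serum-containing medium, and choose your beads by the active FGF8 they actually deliver.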